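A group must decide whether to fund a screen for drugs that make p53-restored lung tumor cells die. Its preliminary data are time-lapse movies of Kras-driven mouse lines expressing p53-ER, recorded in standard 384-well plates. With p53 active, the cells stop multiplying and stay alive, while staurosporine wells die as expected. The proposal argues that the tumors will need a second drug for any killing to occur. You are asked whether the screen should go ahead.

**1. What would a quick approval get wrong?**

It would treat survival on plastic as survival in a tumor. In such cells, p53 can cause only arrest in monolayers but both arrest and apoptosis in Matrigel and in mice. The screen might chase killing that p53 already provides. Staurosporine shows only that another trigger can kill them.

**2. What should be measured before the money is committed?**

The group should measure death in Matrigel-embedded colonies from several independent lines, with matched monolayers. After two days of growth, apply 100 nM 4-hydroxytamoxifen or vehicle daily for three days, including fusion-free controls. Score dead / (live + dead) in intact gels using calcein AM and ethidium homodimer, and stain replicates for cleaved caspase-3. A rise in both, extending outside colony centers, indicates apoptosis.

**3. How does the outcome guide funding?**

Apoptosis in gels would undermine the premise, and any screen should then seek additional killing in 3D. Survival in both formats would strengthen the proposal. Because the evidence comes from one model and other groups' findings conflict, run this comparison before assuming either outcome.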